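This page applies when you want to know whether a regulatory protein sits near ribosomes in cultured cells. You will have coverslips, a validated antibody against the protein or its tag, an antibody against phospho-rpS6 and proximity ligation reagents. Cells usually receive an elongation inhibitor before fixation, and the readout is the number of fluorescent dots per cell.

1. Start with cycloheximide at 100 µg/ml for 15 minutes at 37 °C, then fix promptly. Emetine or stronger, longer cycloheximide can lower the signal, because stalled ribosomes need not keep their partners.
2. Include vehicle-only cells, since fixation alone can capture the association. Use knockdown or tag-only cells for background.
3. Blot parallel cultures for phosphorylated and total eIF2α. Increased phosphorylation marks initiation arrest, suggesting that you have altered the state under study.
4. Blot for your protein and phosphorylated and total rpS6, because epitope abundance affects counts.
5. Calculate retention as (treated − background)/(vehicle − background). Accept values near one with baseline eIF2α phosphorylation. Otherwise, reduce the dose or time, or omit the drug.
6. Run separate disruption arms with puromycin and with cycloheximide at 200 µg/ml for one hour. An association needing active translation should give markedly fewer dots.
7. For independent support, check on sucrose gradients that the protein follows polysomes after mild cycloheximide and leaves after puromycin.

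These conditions rest on one protein, so validate each new target.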